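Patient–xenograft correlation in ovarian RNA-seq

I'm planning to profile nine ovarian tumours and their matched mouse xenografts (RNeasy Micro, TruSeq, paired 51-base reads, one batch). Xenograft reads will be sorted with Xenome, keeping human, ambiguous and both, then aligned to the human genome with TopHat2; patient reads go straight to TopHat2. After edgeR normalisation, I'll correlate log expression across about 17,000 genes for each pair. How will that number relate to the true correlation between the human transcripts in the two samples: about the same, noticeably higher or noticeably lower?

Let's follow a human transcript. Extraction and library preparation treat it alike in both samples, so the paths first diverge at Xenome. Could we lose it there for resembling mouse? A conserved read normally lands in "both" or "ambiguous", and we keep those. To be discarded, it must look distinctly mouse or match neither species, which should be rare. Shifting a correlation across 17,000 genes spanning orders of magnitude would take large losses from many genes, so this is too small.

Now we follow a mouse stromal read. Most 51-base reads contain species-specific differences and are removed. Some conserved ones survive in the retained bins and align to human, inflating particular genes. That could matter for those genes, or in a graft that is overwhelmingly mouse, but ordinarily it should barely move the overall correlation. Afterwards, TopHat2 imposes similar mapping losses on both samples, and edgeR's scaling essentially shifts log values by a constant.

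Finally, the patient's tumour contains human immune and stromal transcripts, whose xenograft counterparts are mostly mouse and get filtered out. This can lower the correlation appreciably, but it is a real difference between the two human transcript pools, so it is already part of the true value we want.

We should therefore get about the same correlation as the true one, with perhaps a slight reduction from counting noise in weakly expressed genes. It describes all the human RNA in each sample, so the cancer cells alone may be more alike than it suggests.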